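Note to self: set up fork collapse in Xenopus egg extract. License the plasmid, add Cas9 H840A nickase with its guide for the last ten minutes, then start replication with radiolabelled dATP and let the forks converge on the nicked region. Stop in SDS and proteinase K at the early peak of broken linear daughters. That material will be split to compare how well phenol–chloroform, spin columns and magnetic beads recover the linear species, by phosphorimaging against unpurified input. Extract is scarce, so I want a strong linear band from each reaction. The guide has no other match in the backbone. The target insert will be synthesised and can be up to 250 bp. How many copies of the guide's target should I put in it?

Your linear band comes from a fork meeting a nick in one parental strand, with the converging fork completing replication from the other side. That should give one broken daughter and one intact circle. A single nick is enough, so extra targets help only by raising the fraction of plasmids that are nicked when the forks arrive.

On naked DNA with a long incubation, one good site would probably get you close to that ceiling. Here Cas9 has ten minutes on a plasmid that has been assembling nucleosomes during licensing. A lone target could be covered, and each plasmid that escapes spends your extract making two circles. Several targets give the enzyme several chances to find an exposed one.

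The real hazard with repeats is orientation. H840A cuts the strand carrying the PAM, so inverted copies would nick both strands, risking breaks before replication or damage to both daughters. With every copy facing the same way, all the nicks fall on one strand and the other stays continuous.

Could several nicks on that strand spoil the product? The two forks may collapse at different sites, leaving the linear daughter short by up to the length of the array. On a plasmid of several kilobases, I would expect slight broadening of the band, with little effect on recovery. All three methods also receive the same mixture and are measured against the same input.

Extra bound Cas9 might delay fork convergence somewhat, which argues against packing the insert full, but it should not bias purification after SDS and proteinase K. Repeat instability during cloning is a modest concern with such short repeats, provided the spacers differ. Gaps of about 35 bp should also let neighbouring enzymes bind without crowding.

I would order four copies, each with its PAM, all in the same orientation and separated by distinct 35 bp spacers, making about 200 bp. Sequence the insert in the final plasmid preparation to confirm that all four survived. I am confident about the orientation and fairly confident that four will outperform one, though the gain may be small if your guide is already very efficient.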